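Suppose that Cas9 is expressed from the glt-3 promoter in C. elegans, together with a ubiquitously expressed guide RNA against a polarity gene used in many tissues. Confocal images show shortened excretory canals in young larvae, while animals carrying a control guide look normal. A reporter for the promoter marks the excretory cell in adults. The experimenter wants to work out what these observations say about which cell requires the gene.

Mutations persist, so potentially edited cells include every cell that previously expressed Cas9, plus its descendants. Because glt-3, like pgp-12, also drives expression in other embryonic tissues, that set may extend beyond the excretory cell, by an unknown amount. Thus knockout, like rescue, leaves autonomy unproven.

It follows that you should image the driver throughout embryogenesis, then confirm by expressing ZIF-1 from the cleaner T28H11.8 promoter to remove ZF1-tagged endogenous protein. Early somatic cells have their own ZIF-1, so include tagged animals without the driver, and use zif-1(gk117) for proteins required that early.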